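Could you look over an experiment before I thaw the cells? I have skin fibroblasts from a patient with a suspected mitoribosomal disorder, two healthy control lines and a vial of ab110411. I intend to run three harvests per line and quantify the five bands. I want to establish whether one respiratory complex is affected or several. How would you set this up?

Grow enough cells for a COX4 blot and a complex IV enzyme assay as well, and include both from the first harvest. The cocktail sees complex IV only through MT-CO2. In fibroblasts with partial MRPL42 loss, that band looks normal even though the complex is deficient. NDUFB8 does fall, so you would wrongly conclude that only complex I is involved.

Put COX4 on its own membrane or detection channel, since it runs close to NDUFB8. Use the same lysates, stay in the linear range, and normalize to total protein. Then compare patient-to-control ratios. Low COX4 beside normal MT-CO2 flags a loss the cocktail has missed.

Is this certain to work for your patient? You can rely on COX4 to reveal the deficit in MRPL42-deficient fibroblasts, but it isn't established as the more sensitive marker for other genes. It is also just one subunit, whereas the enzyme assay tests function directly whichever gene is responsible. Book that assay now, and count the affected complexes once you have its result.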